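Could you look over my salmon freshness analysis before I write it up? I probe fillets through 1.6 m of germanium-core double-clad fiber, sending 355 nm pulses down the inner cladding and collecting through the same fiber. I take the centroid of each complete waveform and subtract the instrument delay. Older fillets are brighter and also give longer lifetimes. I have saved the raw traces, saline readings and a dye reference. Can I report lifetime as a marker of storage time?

You could be reporting brightness as a lifetime change. Your fiber emits its own flash, largely from the input end, about 16 ns before the fish's emission returns. That flash drags the centroid earlier, especially for dim fillets, and spectral overlap rules out filtering it away.

Reprocess both fillets and dye with a window starting in the trough before the later pulse and covering five to seven lifetimes. Subtract the baseline and recompute the centroids and instrument delay. This separation is not widely tested, so check that saline is flat there. Then see whether your trend survives.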